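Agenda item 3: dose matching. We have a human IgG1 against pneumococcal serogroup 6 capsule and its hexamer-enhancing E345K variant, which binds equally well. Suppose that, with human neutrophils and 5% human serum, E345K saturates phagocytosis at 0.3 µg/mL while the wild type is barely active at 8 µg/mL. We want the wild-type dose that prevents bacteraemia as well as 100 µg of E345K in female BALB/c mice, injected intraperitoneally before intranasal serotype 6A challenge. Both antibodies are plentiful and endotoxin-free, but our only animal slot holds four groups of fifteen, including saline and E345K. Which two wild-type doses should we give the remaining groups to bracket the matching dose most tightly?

The tempting calculation divides 8 by 0.3, gets at least 27-fold, and sends me to 2.7 mg of wild type or more. Since it compares a barely active concentration with a saturating one, the gap in that assay is larger still. But what produced the gap, and will it be present in a mouse?

Better binding is excluded, so the likely cause is more efficient hexamer formation, C1q recruitment and complement deposition. Yet the same curves would appear if 5% human serum simply made complement activation the bottleneck, with the wild type sitting just below a threshold. Nothing stated rules that out. Mouse blood offers undiluted, though different, complement, and human IgG1 engages mouse Fc receptors well. Liver and spleen macrophages also get hours to clear bacteria. These routes should help the wild type disproportionately.

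Concentration matters too. A 100 µg dose distributed through a few millilitres gives tens of µg/mL in plasma, already above the level at which the wild type began to work. Airway levels will be lower, but the endpoint is bacteraemia. Both antibodies should coat invading bacteria, and capsule agglutination should not depend much on the mutation. I therefore expect the advantage to shrink to a few-fold, and milligram doses risk giving two fully protected groups that locate nothing.

Could the advantage vanish altogether? Faster variant clearance could erode it, although a short interval before challenge would limit that, and better complement deposition should still count for something. Endotoxin is excluded as a source of protection. I would put the lower dose just above parity. With fifteen mice per group and a binary outcome, doses much closer than threefold will be hard to distinguish.

I would give 150 µg and 450 µg of wild type. My best estimate of the match is 200 to 300 µg. I am fairly confident that it lies well below the milligram extrapolation, but put the chance that this particular bracket contains it at only a little better than even.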